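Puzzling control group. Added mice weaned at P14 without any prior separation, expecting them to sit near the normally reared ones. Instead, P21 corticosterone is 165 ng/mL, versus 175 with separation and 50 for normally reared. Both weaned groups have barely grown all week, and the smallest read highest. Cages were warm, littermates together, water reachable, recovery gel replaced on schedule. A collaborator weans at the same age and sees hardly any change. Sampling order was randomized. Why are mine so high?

They are most likely underfed on the gel. At P14, pups barely manage hard chow, and energy deficit raises corticosterone, which fits the stalled growth and the smallest reading highest. Check the label, since many recovery gels are low in protein and fat and lack vitamins. Ask exactly what your collaborator feeds, because moistened chow can leave weight and corticosterone near normal.

Give fresh wet mash of breeder chow on the floor daily, starting around P12. A nutritionally complete gel may also work. Weigh daily, have the vet see the current pups now, and record rescue feeding as a treatment change. To confirm the cause, compare gel and mash against normally reared controls, with several litters each and agreed weight endpoints.

If they still don't gain within two days, check for dehydration and move weaning to P16 or P17. If they grow normally but stay high, weaning itself is the likelier cause. For now, you can't attribute the 175 to separation. On mash, the rise may vanish in both groups, so consider stress reactivity or behavior as your outcome. If you keep the gel, describe the model as combined separation and nutritional stress.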